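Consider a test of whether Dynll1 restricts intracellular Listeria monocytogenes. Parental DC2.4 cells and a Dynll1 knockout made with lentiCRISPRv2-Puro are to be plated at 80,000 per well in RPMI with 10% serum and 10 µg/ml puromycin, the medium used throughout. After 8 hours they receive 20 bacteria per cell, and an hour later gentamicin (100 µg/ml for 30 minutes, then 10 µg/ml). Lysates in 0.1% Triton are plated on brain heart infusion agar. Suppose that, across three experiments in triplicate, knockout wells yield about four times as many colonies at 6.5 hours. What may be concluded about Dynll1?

My first question is what separates these wells besides Dynll1. The knockout carries the puromycin resistance gene from lentiCRISPRv2-Puro, whereas the parental cells have no such protection. Both receive 10 µg/ml puromycin, so the medium looks like a shared condition but acts very differently on the two lines. That is a full selection dose. The parental cells will have had eight hours of inhibited translation before infection and roughly fifteen by harvest.

Could that produce a fourfold difference? I expect many parental cells to be rounding, detaching or dying by then, and the survivors may take up bacteria poorly. Detached cells are lost in washes, while leaky ones admit gentamicin, which kills their Listeria. Ordinarily I might treat unequal host survival over a short infection as a modest concern, but here only one line is being poisoned. Having a quarter as many intact, infected cells would explain the entire result, and that is quite plausible.

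I also wonder about the bacteria, since puromycin inhibits their ribosomes too. Resistant cells inactivate the drug by acetylation and might partly shelter the Listeria inside them. I am less sure how large this effect would be, but it would again favour more colonies from the knockout. Normalising to surviving cells would not correct for it, or for the poor condition of those survivors.

I would therefore conclude nothing about Dynll1 from this result. Fewer colonies from parental wells are expected even if the gene has no role, most likely because puromycin has damaged the host cells. I would remove puromycin from the knockout several days beforehand, run the assay without it, and compare against cells carrying the same vector with a non-targeting guide. I would also measure viable cell numbers and plate an early sample after gentamicin to separate uptake from growth. An excess that persisted and was reversed by guide-resistant Dynll1 would support restriction.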